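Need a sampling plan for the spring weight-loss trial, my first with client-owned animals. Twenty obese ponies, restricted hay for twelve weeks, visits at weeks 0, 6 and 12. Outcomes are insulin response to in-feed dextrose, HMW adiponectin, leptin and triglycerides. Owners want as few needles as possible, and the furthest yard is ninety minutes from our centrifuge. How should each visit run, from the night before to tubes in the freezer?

I'd take two jugular samples per visit, one fasted and one two hours after dextrose, and spin them at the yard in a portable centrifuge. That's six needles per pony overall, and numbing cream helps. Don't drop the fasted bleed to save a needle, because the dextrose feed can raise HMW adiponectin within two hours. Confirm ethical approval, owner consent and whether research bleeds need a licence before booking.

Have owners introduce the plain chaff a few days ahead. The night before, ponies come off grass onto inedible bedding, with water and a small weighed hay ration at about 10 pm, then no breakfast or exercise.

Start at about 8 am each time. Check for lameness and strong digital pulses, and postpone if you suspect laminitis. Draw about 20 ml into serum tubes for insulin, HMW adiponectin, leptin and triglycerides (check that your kits accept serum), plus a fluoride tube for glucose. Then feed 0.75 g/kg dextrose in about 200 g of damp low-sugar chaff, dosed on that day's weight. Record start and finish times and weigh refusals. Stagger ponies by ten minutes, and use the wait for condition scores, girth measurements and checking hay weights. Two hours after offering the feed, take 10 ml for insulin and another fluoride tube, then give hay.

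Let serum clot for 30 to 60 minutes, spin at about 2,000 g for ten minutes, and transport it chilled. Without a portable centrifuge, keep clotted tubes in a cool box, clear of the ice packs, and spin at the lab. Baselines will wait four to five hours, which these analytes should tolerate, but keep that delay similar across yards and visits.

Freeze 0.5 ml aliquots at minus 80 °C that day, one per assay plus two spares, and later run each pony's three visits on the same plate. Rehearse at the nearest yard with prelabelled tubes, and ask owners not to start the diet until week 0 is done.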